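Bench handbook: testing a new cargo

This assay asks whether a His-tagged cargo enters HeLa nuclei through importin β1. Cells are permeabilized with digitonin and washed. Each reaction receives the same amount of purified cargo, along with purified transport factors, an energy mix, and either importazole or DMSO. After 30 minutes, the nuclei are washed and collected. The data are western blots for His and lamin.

Compare the nuclear bands directly.

1. Divide His by lamin to correct for nuclear recovery.
2. Subtract the value from a reaction lacking transport factors, because some cargo sticks nonspecifically.
3. Read a reproducible drop against DMSO as inhibited import. In living, transiently transfected cells, importazole can also lower cargo abundance, which calls for a matched non-nuclear control. Here the supply is fixed by pipetting, so that correction is unnecessary.
4. If you move to transfected cells, check whole lysates, because the decline appears in some systems and not others.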